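When is one really one? At overactive fly synapses, small spontaneous voltage blips are each taken for one packet of transmitter. Several packets probably escape together, so the response per packet is overestimated.

Analysts meet a similar difficulty when they group neurons' responses to count the variables being encoded. Groups tracking related variables probably merge, and the total comes out low. The mechanisms differ, but both methods record whatever they cannot separate as a single thing.

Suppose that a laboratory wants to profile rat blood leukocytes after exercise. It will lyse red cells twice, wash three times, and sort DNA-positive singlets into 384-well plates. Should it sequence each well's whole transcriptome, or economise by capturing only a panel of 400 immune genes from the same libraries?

The supposed individual here is a sorted droplet. Immature red cells carry RNA but no nucleus, so one could share a leukocyte's droplet without disturbing the DNA signal. Its globin RNA would compete during library preparation, possibly making the leukocyte seem to express fewer genes. An immune panel would conceal the reason.

In mice, about two-fifths of wells passing quality control can carry globin after this preparation, in tiers that suggest accompanying red cells. In rats this is a suspicion, which whole transcriptomes can test. Choose those, average each well's log-normalised haemoglobin gene counts, and plot the scores alongside no-cell controls. If distinct tiers appear, retain clear leukocytes with enough other reads, and include tier as a covariate, an adjustment term in the exercise comparison.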